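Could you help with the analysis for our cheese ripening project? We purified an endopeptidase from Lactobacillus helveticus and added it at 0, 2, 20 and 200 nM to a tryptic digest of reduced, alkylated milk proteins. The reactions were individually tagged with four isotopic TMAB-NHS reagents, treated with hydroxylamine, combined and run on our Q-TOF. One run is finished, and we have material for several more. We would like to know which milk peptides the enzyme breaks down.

A TMAB-labeled peptide can lose intensity without being cut, because reagent impurities can iodinate its Tyr or His or cyanylate its Cys. Your four tags are four preparations, so those losses may be unequal. A 30% chemical loss in the 200 nM channel would pass for weak cleavage, and a loss in the control could conceal real cleavage. Neither hydroxylamine nor normalization corrects this. Here is my plan.

First, search the run with TMAB at N-termini and lysines, allowing nontryptic C-termini so that products are found. Include variable oxidation of Met, monoiodination (+125.897 Da) and diiodination (+251.793 Da) of Tyr and His, and cyanylation of Cys (+24.995 Da).

Second, verify that each match has one tag per free amine, a sensible charge, and major fragments mostly assigned to b or y ions.

Third, and above all, set aside every sequence containing Cys, Tyr or His, whether it falls, rises or stays level. This includes ordinary peaks with no detected modified partner, since the ordinary peak is what gets drained. Expect to give up roughly half the list. Alkylation should have protected Cys, which the check below can confirm, but it does nothing for Tyr or His.

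Fourth, score the rest as 1 − enzyme intensity / control intensity. Given a consistent trend across doses, call at least 60% at 200 nM good cleavage and 20–60% weak cleavage. List accumulating products separately.

Fifth, rotate the tags in your next replicate. Digestion will track concentration, whereas an artifact will stay with its tag. Also label four identical untreated aliquots, one per tag, and compare the ratio scatter of the retained and excluded groups. The evidence does not implicate every batch, so equal channels together with negligible side products would justify relaxing the exclusion.

Until then, describe the excluded milk peptides as untested, and measure any that matter for flavor without labels.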